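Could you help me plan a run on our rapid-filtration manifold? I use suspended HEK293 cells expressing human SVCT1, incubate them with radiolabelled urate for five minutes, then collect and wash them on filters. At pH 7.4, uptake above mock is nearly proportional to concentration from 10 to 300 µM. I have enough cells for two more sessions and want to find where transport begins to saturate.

You need millimolar urate, so plan on pH 10, where 1.5 mM will dissolve. In neutral buffer, precipitate could collect on your filters and count as uptake.

Expect essentially undiminished transport. Discounting for the dianion and alkaline stress suggests about 40% activity, but SVCT1 retains roughly 100% in an incubation this brief. That expectation has little replication behind it, so test your suspensions.

**Session one:** Measure 10 µM urate uptake in neutral Krebs–Ringer and a sodium-matched pH 10 version containing 20 mM CAPS. Include mock cells, earlier time points to establish linearity, and a dye-exclusion check. Calculate clearance as filter counts/mg/min over medium counts/µL, subtract mock at each pH, and obtain a confidence interval for the ratio.

**Session two:** Provided the cells are intact and the clearances agree, cover 10 µM to 1.5 mM entirely at pH 10. Fit clearance × S to Vmax × S/(Km + S). Present these as alkaline constants, flagging any Km near 1.5 mM as imprecise. If the clearances clearly disagree, report neutral clearance only.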